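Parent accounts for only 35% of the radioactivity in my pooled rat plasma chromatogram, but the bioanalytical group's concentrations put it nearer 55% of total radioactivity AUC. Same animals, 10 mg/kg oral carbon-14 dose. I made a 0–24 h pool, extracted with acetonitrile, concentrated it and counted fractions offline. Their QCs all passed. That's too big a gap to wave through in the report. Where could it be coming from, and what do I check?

My first suspect is the pool or its workup. Assay an unextracted aliquot for parent by LC-MS/MS and count another.

- If parent is near 35%, the pool probably misrepresents the AUC. Remake it with time-weighted (Hamilton) volumes, and compare both AUCs over 0–24 h. If those were right, check storage stability.
- If it is near 55%, suspect parent loss during extraction, drying or reconstitution. Spike radiolabeled parent into blank plasma and check each step, including column recovery and quench. Avoid complete dryness and reconstitute with more organic solvent.
- If that spike behaves, check specific activity and salt corrections, then whether a glucuronide or N-oxide reverts to parent in their assay, which parent-only QCs would miss. Reassay cold with longer chromatography.

Unextracted metabolites would inflate your parent percentage, so they cannot explain this.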